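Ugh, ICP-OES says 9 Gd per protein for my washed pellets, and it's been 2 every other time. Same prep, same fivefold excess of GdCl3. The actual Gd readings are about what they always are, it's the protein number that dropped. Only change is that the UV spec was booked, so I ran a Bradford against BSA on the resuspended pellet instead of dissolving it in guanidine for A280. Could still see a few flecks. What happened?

The Bradford almost certainly underread your protein. With the Gd unchanged, going from 2 to 9 means it saw only about 22% of the usual amount, and your real loading is probably still 2.

The flecks are the main clue. Dye cannot reach protein buried in aggregates, and clumps settle or miss the pipette tip, whereas the acid used for ICP releases all the Gd. The BSA standard probably added to the error. Coomassie responds mostly to arginine and other basic residues, and BSA gives an unusually strong signal, so a small or acidic protein can read severalfold low even when fully dissolved.

If you have any suspension left, or a sister pellet, dissolve it in 6 M guanidine and measure A280 as usual. Use the whole remainder and account for its volume, since a lumpy suspension cannot be sampled reliably. If flecks persist, add about 10 mM EDTA at pH 7.5 to 8 to break the Gd bridges, with the same in the blank. Check that the absorbance at 320 to 340 nm is near zero, because scattering inflates A280. If the ratio returns to about 2, you are done and need not repeat the ICP. If protein is still low, repeat the prep and measure the supernatant and washes too, to see whether less protein actually pelleted.

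Next time the spec is booked, a NanoDrop or a plate reader with a UV-transparent plate will do. Bradford can also work if you dissolve the pellet first, dilute the guanidine to about 1 M or less, and use your own protein as the standard in the same solution. Ideally, take the ICP and protein aliquots from one dissolved pellet so that sampling errors cancel.

If nothing is left from this batch, record the ratio as invalid and make another pellet. A correction factor will not rescue it, because you cannot know how much was undissolved.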